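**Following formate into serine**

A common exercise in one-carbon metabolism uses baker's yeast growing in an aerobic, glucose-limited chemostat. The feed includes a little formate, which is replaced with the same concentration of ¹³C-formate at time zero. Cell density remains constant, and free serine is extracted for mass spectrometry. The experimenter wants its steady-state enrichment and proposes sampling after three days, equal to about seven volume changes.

Enrichment develops as newly made serine replaces the existing pool. In non-growing yeast living on formate alone, it can later fall, probably because starvation stalls assimilation while old biomass releases unlabelled carbon. That situation calls for harvesting at about 24 hours.

Here, glucose continuously powers growth, so the three-day schedule is appropriate. Take two samples one volume change apart, correct for natural isotopes, and confirm that their enrichments agree within replicate error. Report that plateau. An earlier harvest could catch the vessel before labelling is complete.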